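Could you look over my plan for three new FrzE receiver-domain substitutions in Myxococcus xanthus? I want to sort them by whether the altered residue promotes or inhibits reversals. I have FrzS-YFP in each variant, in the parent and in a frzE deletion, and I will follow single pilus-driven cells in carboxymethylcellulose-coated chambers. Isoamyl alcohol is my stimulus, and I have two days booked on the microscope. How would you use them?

Most people would begin by putting every strain in 0.15% alcohol, where wild-type reversals plateau. However, a disabled FrzE receiver domain stops reversals above about half that dose, even though it raises them at low stimulus. Any of your substitutions that removes this brake could therefore look just like the deletion.

Spend the time on four doses instead: none, 0.04%, 0.075% and 0.15%. Include the parent and deletion at each, and keep the unstimulated chambers even if time gets short. Your variants may not share a threshold.

Check that cells are moving, collect frames 15 seconds apart for 10 minutes or longer per cell, and require a FrzS-YFP pole switch for each reversal so that slips are excluded. Hold off on new strains until you have the curves.

Variants that exceed the parent without ever dropping below it have lost ordinary inhibition over that range. Consistently low variants have probably lost a positive function, but if their basal signaling is high, lower it and retest. Put those that start high and collapse in their own class, show their whole curves, and do not label those residues as required for activation.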